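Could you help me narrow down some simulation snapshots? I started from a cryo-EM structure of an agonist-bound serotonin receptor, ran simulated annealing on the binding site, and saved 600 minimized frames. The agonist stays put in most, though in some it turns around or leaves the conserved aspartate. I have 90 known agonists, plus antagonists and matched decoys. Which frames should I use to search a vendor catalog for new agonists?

Most people would first keep the frames that match the deposited pose and preserve the salt bridge. However, you delete the agonist before screening, and the cavity left by a turned or detached ligand may fit other agonists well. That reasoning applies to cryo-EM starting points too, although the evidence comes from a few crystallized receptors. Set aside some agonists to verify your choice.

Normalize docking and protein-quality scores, add them with equal weight, and shortlist about 25 frames. For each, record as bits which residues make which kinds of interaction. The distance between two frames is one minus the number of shared interactions divided by the number found in either. Build a hierarchical tree and cut near 0.6 to get a handful of groups.

Now take the highest scorer from every group, even a group of one with no salt bridge. Dock your known compounds and decoys into those frames and the cryo-EM structure three times, keeping each compound's best score. Use whichever structure best ranks your desired agonist families ahead of decoys and antagonists, even if it is the original.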